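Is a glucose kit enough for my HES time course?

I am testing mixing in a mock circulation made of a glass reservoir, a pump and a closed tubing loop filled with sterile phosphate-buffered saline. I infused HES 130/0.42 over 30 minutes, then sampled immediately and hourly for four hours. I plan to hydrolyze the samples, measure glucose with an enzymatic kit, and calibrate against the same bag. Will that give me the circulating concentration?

Readings like yours arise when acid breaks HES into glucose units, some carrying hydroxyethyl groups and some bare. The kit detects the bare ones. A curve made from the bag converts that signal into HES concentration correctly as long as samples and standards have the same fraction of bare units.

That condition fails in a living animal, probably because lightly substituted starch is cleaved and cleared first. Most of the change is over by the end of a half-hour infusion. On limited evidence from pigs, a total-glucose assay then reads roughly 15–30% above the enzymatic one through four hours.

Your loop, however, is closed and contains sterile buffered saline. It has no amylase to cut the polymer and no kidney to remove fragments. The circulating HES still matches your calibrator, so your plan is sound.

1. Dilute solution from the same bag in your buffer to make standards spanning the expected concentrations, and include a buffer blank.
2. Hydrolyze equal volumes of samples, standards and blank with the same acid, temperature and heating time. Keep the tubes tightly capped.
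3. Neutralize them into the kit's working pH range and bring them to equal final volumes.
4. Run the kit in duplicate, subtract the blank, and fit signal against HES concentration for the standards.
5. Calculate each concentration as (signal − intercept)/slope, multiplied by any extra dilution given to that sample.
6. Compare the plateau with the infused mass divided by the final fluid volume, remembering to include the volume you infused.

Report those values directly, including the one taken as the infusion ended. You need neither a second assay nor an upward adjustment, which would make correct results too high. If the plateau misses the calculated value, look at your volume estimate, pump delivery and stagnant sections of tubing.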